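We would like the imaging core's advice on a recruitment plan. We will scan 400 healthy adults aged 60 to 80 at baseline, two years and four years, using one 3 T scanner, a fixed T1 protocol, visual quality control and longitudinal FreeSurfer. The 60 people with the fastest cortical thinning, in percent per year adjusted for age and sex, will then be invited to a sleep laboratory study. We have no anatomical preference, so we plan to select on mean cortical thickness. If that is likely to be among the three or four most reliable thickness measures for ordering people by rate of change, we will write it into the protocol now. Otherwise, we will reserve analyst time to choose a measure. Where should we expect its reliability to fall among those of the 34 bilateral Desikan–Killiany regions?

Mean thickness appeals to me because it averages over the whole cortex and should order people very consistently at a single visit. But that consistency rests on large differences in thickness accumulated over a lifetime. You will be ordering people by small changes over four years, so I need to compare the spread of true thinning rates with the error in each slope.

With three evenly spaced scans, the slope is determined by the first and last. Healthy thinning over that period amounts to a few hundredths of a millimetre, and the differences between people are similarly small. Averaging removes much of the local error in surface placement, but hydration, slight motion, head position and image contrast can shift estimated thickness across much of the cortex together. Those errors survive averaging and can rival the change you want to measure.

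Your single scanner and fixed protocol remove site and sequence differences, while visual checks catch gross failures. Longitudinal FreeSurfer reduces processing noise, but it cannot tell whether a subtle difference between images reflects ageing or the conditions that day. Having 400 participants does not make any individual's slope more precise, and adjusting for age and sex removes some real variation along the way.

I also have to consider what averaging does to the signal. People differ in where they thin, and the mean dilutes regions with widely varying rates among those where almost everyone changes alike. Some temporal or cingulate regions could therefore rank people better despite having greater measurement error. The mean should still beat small, troublesome regions such as the frontal pole, but reaching the top four means beating about 30 competitors.

My expectation is that it will fall somewhere in the broad middle of the 34, and possibly lower. I am unsure of the exact position, but fairly confident that you should not count on the top three or four. I would reserve the analyst time. Once the third scans are in, and before issuing invitations, have the analyst estimate true slope variance and residual error for the mean and each region, then choose using a reliability rule written into the protocol now.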